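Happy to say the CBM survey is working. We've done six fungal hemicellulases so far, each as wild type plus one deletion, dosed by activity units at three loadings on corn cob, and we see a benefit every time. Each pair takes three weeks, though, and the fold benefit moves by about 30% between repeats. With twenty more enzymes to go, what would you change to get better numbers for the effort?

I'd switch to equimolar dosing. Activity units add assay error to every dose and can hide part of the CBM effect.

- Quantify by A280 with each construct's extinction coefficient, keeping soluble-substrate activity as a quality check.
- Run six to eight twofold dilutions in triplicate, with each pair on one plate. Report the ratio of doses reaching the same modest conversion, before the curves flatten.
- Use one sieved cob batch and a frozen reference pair on every plate.
- Order the remaining constructs together and process four to six pairs in parallel.

Try this on two finished pairs first. If your deletions retain a glycosylated linker, it may hinder them and inflate the benefit. That varies, so check before ordering by adding linker-free versions of those two, ending a few residues past the last catalytic-domain helix or strand to protect stability.

With six out of six positive, I'd then prioritise about ten enzymes from different families and spend the savings on independent preps.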